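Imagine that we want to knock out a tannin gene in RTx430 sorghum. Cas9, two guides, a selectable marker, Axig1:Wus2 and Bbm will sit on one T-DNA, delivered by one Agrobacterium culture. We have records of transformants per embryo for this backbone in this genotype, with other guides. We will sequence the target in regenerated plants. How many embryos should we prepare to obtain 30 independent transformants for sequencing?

Start from how a counted plant arises. A cell must receive the wanted DNA, be stimulated to form an embryo, survive selection and regenerate.

When the morphogenes and the wanted DNA travel in separate cultures, a morphogene-free plant depends on stimulation from a neighbouring cell. A vector's record alone never measures that step. This is why a vector that works alone can fail as a helper, as limited evidence shows for Axig1:Wus2 in RTx430, and why such mixtures call for a helper known to work or a comparison against one.

Here everything lies on one T-DNA. A cell receiving it intact gets both the editor and its own morphogenes, just as the cells behind our records did. The recorded rate therefore measures the process we will use, whatever causes helpers to fail.

If r is independent transformants per embryo, N embryos give about N × r, so N = 30/r. We should prepare that many, update r as batches come in, and sequence for edits. No helper comparison is needed.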